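Enzymatic trimming of a protein's sugar chains is meant to make its mass spectrum readable. In one variant of alpha-1-antitrypsin, however, it also erases the boost that a fucose gives to capturing the enzyme elastase. The fucose survives, but probably acted by moving the chain ends that were removed.

Shortening a peptide to define what T cells recognise has a comparable cost. Cutting close to its binding core can reduce stimulation, possibly because outlying residues secure it to the molecule that displays it. Both procedures preserve the apparent essentials and lose help from around them.

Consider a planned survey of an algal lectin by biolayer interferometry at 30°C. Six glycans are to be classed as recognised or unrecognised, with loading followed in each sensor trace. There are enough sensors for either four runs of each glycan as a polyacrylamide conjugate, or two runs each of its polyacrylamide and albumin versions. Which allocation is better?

The sensors carry targets removed from their native context, where weak binding may reflect missing support. Each epitope is equivalent to the surviving fucose or peptide core, with a spacer and carrier for surroundings. A flat trace could thus exclude a real ligand, however often it is repeated. Unlike trimming, conjugation leaves no untreated sample for comparison, so natural material must be obtained separately.

The second allocation is better. In plate assays a glycan can bind on one carrier and fail on another, and comparing both should reveal whether sensors share the problem. Reference each against its glycan-free carrier. A loading trace proves attachment but not access, so before classing any glycan as unrecognised, test both forms on plates at 4°C and check glycosyltransferase-transfected cells against empty-vector controls.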